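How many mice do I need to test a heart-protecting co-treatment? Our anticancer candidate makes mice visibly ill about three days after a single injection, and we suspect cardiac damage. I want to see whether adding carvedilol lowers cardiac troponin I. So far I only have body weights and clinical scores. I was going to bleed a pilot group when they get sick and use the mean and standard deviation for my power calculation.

**Best answer:** Find out when troponin rises before you calculate anything. It can be high while mice look healthy and normal by day three, despite lasting heart damage. If your candidate-only group has returned to baseline, carvedilol has no rise to reduce, and extra mice will not help.

Run the pilot at roughly 24 and 48 hours, with 6–8 hours too if affordable. Include vehicle controls at each time, and bleed every group the same way without puncturing the heart. Reports conflict on whether the rise ends after 36 hours or persists at 48, and your compound may differ again, so confirm the window in your own mice.

Then calculate group size from the variability at a clearly elevated time and the smallest reduction you care about. Keep both main times in the full experiment, since a delayed rise could resemble protection at just one.

Do not rely on routine histology as a fallback endpoint, because it can look normal despite injury. Save glutaraldehyde-fixed heart for electron microscopy.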